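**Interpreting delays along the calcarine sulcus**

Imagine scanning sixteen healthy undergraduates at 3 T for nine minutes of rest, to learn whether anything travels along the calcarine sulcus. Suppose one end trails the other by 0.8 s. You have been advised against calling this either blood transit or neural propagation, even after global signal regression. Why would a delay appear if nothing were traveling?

Vessels in different regions respond to neural activity at different speeds. Simultaneous stimulation of visual cortex therefore produces staggered BOLD signals, patterned much like resting lags, and global regression cannot be trusted to remove such offsets. Whether this mechanism outweighs blood transport at rest is unsettled.

Because results differ between labs, give your undergraduates a wide-field checkerboard run. Center the task and resting lag maps within activated cortex, correlate them and compare their sizes. Expect roughly 0.6. With that agreement and similar sizes, describe the 0.8 s delay as plausibly due mainly to response timing.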